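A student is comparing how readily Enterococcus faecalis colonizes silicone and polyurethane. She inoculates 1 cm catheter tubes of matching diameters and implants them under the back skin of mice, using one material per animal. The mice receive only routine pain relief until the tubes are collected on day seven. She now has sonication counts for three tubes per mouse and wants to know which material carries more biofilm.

The detail that matters is that no animal received an antibiotic.

Question 1. In what circumstances would whole tubes give a misleading answer?

They can mislead when a systemic drug is being tested. A subcutaneous tube carries no flow and becomes stopped up with tissue and immune cells, which may protect the bacteria within and hide real drug activity. For that purpose, tubes are cut open along their length before inoculation and placed with the inner surface down on the tissue.

Question 2. Must this student repeat her work with opened tubes?

No, her design is sound. Biofilm grows well in whole tubes, and growth is all she is measuring. There is no antibiotic whose entry could be blocked.

Question 3. How should she analyze the counts?

She should convert them to log10 CFU and average the three values from each mouse, since tubes sharing an animal are not independent. She can then compare the materials using those averages and report the difference with a confidence interval.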